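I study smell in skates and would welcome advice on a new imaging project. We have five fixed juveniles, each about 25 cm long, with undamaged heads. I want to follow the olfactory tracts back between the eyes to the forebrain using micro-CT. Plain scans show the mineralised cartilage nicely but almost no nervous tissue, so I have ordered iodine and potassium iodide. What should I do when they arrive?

Your most useful step comes before the bath: extract both lenses. They concentrate iodine and harden the X-ray beam, so a dark band could fall between the eyes, just where you need to trace. Your plain scans cannot reveal this.

With the head kept moist, cut a short slit at the junction of cornea and sclera. Divide the ligament and muscle that anchor the lens, then raise it out without dragging the eye. Let the eye cup stay, to protect the optic nerve and brain.

Pilot one head with its cranium closed. Borrow the schedule for small sharks, which is 300 mL of aqueous 1% iodine and 2% potassium iodide (w/v), stirred at room temperature and replaced every two days for ten days. Skates may differ, so scan at every change with the same settings. Finish when your slowest target has crisp edges, good contrast and an interquartile range of grey values that is past its maximum.

Evidence for the lens artefact is limited and its size is unknown, so inspect the orbits for streaks against your registered baseline.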